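It would be hasty to discard engineered strains of the fungus Trichoderma because, when newly germinated, they look no better at secreting enzymes than their parent. Some pull ahead after days of induction, probably because the altered processes limit output only when secretion is heavy.

Likewise, grey mould mutants that cope poorly with reactive oxygen infect detached tomato leaves almost normally, yet falter on attached leaves of other plants. Possibly the tomato leaves put up less of an oxidative defence. Both verdicts of "no difference" seem to come from asking too little.

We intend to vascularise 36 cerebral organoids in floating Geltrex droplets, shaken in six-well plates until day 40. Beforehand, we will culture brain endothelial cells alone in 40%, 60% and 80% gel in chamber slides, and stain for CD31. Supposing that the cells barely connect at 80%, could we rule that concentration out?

The screen lacks conditions of the real culture, and any merit that depends on those conditions will go unrecorded. Like the young fungus or the detached leaf, the slide imposes little demand, so the firmness of 80% gel earns nothing. Unlike them, it also omits a helper, the organoid, so adding agitation alone wouldn't repair it. We would reject a workable gel for a fragile one.

The result would show only that the cells connect poorly within 80% gel. Around an organoid they needn't connect there, because the droplet degrades and delivers them to the tissue, where networks form. Begin at 80%, with 50,000 cells per 25 µL droplet, since 60% already breaks easily in shaken culture. Compare neighbouring concentrations using real organoids, transfers and shaking, and dilute only if their networks are inadequate and the softer droplets survive.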